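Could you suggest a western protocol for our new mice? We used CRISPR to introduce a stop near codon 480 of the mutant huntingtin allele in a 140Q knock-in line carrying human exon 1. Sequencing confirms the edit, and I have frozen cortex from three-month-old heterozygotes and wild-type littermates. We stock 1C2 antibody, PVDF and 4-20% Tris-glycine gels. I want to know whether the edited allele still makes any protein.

Probe with mEM48, starting at 1:50, and switch to nitrocellulose. At endogenous levels, 1C2 can miss exon 1-sized huntingtin despite its long polyglutamine tract, and PVDF can lose it. Transfer the stacking region too, since mEM48 detects aggregates there as well as the soluble fragment.

Look near 50 kDa on your gels, even though your allele encodes something longer. On Tris-acetate, the same fragment can run near 100 kDa. Require a band that aligns with repeat-matched exon 1 transgenic lysate and is absent from wild type. Results vary between laboratories, so compare both antibodies and membranes on your cortex.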